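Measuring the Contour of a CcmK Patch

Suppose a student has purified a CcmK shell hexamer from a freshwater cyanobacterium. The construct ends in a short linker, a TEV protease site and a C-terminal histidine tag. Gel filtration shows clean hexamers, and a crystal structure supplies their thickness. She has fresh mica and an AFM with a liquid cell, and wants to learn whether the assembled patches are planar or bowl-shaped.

She should leave the tag and linker attached. Cleaving them seems cleaner, but can abolish adsorption to negatively charged mica. Restoring coverage with magnesium and extra protein can then produce flat sheets that conceal curvature. The likely reason is that direct adhesion pulls a sheet down, whereas flexible cationic tags leave it room to bend.

She deposits 50–100 ng in phosphate or MES at pH 6.5, without divalent cations or glutaraldehyde. The mild acidity helps charge the histidines. She rescans for up to about an hour, looking for islands separated by bare mica. If none appear, she tries pH 6.0 or slightly more protein before magnesium.

A layer standing roughly a nanometre taller than the structural thickness is consistent with tethering. Cross-sections through single patches give the slope as arctan(rim rise / horizontal distance). Scans taken minutes apart should not be averaged, because patches remodel.

The evidence is limited to one protein family, so she should check any curvature with a different linker. Some tethered proteins stay flat, and a bowl on mica does not establish one in cells.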